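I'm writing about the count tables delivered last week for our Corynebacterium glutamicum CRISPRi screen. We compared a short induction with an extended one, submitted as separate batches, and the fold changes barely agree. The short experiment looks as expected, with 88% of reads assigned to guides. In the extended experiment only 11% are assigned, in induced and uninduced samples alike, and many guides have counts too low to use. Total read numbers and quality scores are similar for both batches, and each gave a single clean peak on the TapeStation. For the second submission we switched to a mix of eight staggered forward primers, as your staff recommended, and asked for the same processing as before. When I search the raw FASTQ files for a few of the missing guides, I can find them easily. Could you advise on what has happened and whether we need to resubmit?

You almost certainly don't need to resubmit. The likely cause is that our processing looked for the guide at a fixed position, while your staggered primers shift it to eight different positions. Only one primer's reads would then match, and one eighth of 88% is exactly the 11% you see. We should have adjusted for that when the primers changed.

The fix is to recount the existing files:

1. Confirm the cause by locating the constant vector sequence just before the guide in a few thousand reads. It should appear at eight offsets, with the assigned reads all sharing one.
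2. Trim by that sequence, for example with cutadapt's -g option allowing about 10% errors, then keep the guide length and match it to the library.
3. Process both batches this way and recalculate the fold changes. Assignment should return to roughly 88%.

If it stays low, inspect the commonest unassigned reads and check that the longest staggers leave room for the whole guide. Slightly truncated guides can usually be counted from a shorter unique portion.

Please send us the eight primer sequences for the recount, and set the current extended table aside. Agreement should improve considerably, although longer induction will give stronger depletion and some additional hits. Keep the staggered primers for future submissions, as they improve base diversity.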